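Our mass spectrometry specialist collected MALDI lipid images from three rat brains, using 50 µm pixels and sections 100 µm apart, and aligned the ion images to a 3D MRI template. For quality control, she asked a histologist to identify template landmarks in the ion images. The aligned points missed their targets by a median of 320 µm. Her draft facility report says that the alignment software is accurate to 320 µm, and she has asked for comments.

The draft assigns to the software a distance that also includes the histologist's error. As with stained sections, he must choose both a section and a spot, and he may miss by several times as much as the software does. Agreement between repeat attempts would not exclude this. Both need testing on images whose correct alignment is known.

1. Have him define about 20 landmarks throughout the template.
2. Reslice the template every 100 µm at an oblique angle typical of the cryostat cuts. Discard partial end slices and match the MALDI pixel size.
3. Rotate and shift each slice randomly. Begin with limits of 2.5° and 10 pixels, then adjust to resemble the real sections. Apply nonrigid warps from the real alignments, alter the contrast towards that of the ion images, and save every transform.
4. Call the true section-to-template mapping G, each landmark a, and its true position on the nearest section s. Verify that |G(s) − a| is at most 50 µm, half the spacing.
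5. Align the stack with production settings, including the search for angle and planes. Call the result T.
6. Have him place marks h on the unaligned simulation and the real brains, choosing sections himself without seeing transforms or results.
7. Calculate annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a| in 3D, multiplying by the template's voxel size.
8. Show all three distributions beside each real brain's distances, labelled as combined annotator and algorithm error.

If the real distances resemble his simulated error, the check has probably reached the limit of his marking. If they are much larger, examine overlays for failed alignment or anatomy that is unclear in the lipid maps. Avoid subtracting, because the difference is noisy and the conditions differ.

The report should call the simulated algorithm error optimistic, since the stack has the template's anatomy, no tears, and warps the software can represent. Points elsewhere, such as boundaries, may fare worse. Evidence on the usual gap between person and software is thin, so the facility needs its own measurement.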